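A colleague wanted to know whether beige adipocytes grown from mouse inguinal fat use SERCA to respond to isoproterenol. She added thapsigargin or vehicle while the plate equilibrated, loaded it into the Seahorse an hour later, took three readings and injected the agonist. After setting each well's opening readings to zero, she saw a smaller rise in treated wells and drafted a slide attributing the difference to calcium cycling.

The slide needs another run, because her opening readings came from cells already exposed to thapsigargin. The drug can increase resting oxygen consumption without altering the stimulated peak, so zeroing there can manufacture inhibition. Subtracting drug-only wells would repeat the mistake.

She should measure untreated cells first, deliver thapsigargin or vehicle through a port, follow respiration for about an hour, and then add isoproterenol. The deciding quantity is the peak minus the untreated rate. Only if thapsigargin lowers that, without toxicity, do the data support SERCA dependence.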